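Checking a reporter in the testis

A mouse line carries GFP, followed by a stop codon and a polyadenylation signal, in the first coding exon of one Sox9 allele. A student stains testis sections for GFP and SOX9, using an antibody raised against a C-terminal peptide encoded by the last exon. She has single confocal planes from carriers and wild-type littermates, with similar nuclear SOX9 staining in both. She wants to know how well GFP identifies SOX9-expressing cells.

The antibody's target is encoded downstream of the reporter's stop codon. Co-staining becomes circular when a reporter retains an in-frame native fragment that the antibody binds, because the reporter then supplies both signals. Here, even leftover first-exon residues could not include that target, and staining matches the wild-type pattern. Ordinary co-staining is therefore appropriate. Score each channel separately, including dim cells. Divide the double-positive count by all GFP-positive cells to measure specificity, and by all SOX9-positive cells to measure coverage.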